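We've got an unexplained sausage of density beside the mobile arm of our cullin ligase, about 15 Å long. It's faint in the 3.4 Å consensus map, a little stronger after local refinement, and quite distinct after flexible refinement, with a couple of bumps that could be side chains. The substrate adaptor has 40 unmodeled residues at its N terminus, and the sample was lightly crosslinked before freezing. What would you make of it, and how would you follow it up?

My best guess is a partly ordered piece of protein, possibly the adaptor N terminus, but I wouldn't assign it yet. Its presence in the consensus map is encouraging. The bumps are weaker evidence, because flexible refinement can make noise look like side chains. Fifteen ångströms is only about ten helical residues or four to five extended ones.

The alternatives are another tail or loop (including a tag, or NEDD8 or substrate if present), a transient contact trapped by crosslinking, or a processing artifact. I'd work in this order:

1. Inspect both unsharpened half-maps from the consensus and local refinements. The feature should appear in each and survive a wider, softer mask. Check the flexible map's unmasked half-map FSC too, since a tight mask can hide overfitted noise. If it alone rises or plateaus above zero at high resolution, filter that map well short of where this begins.
2. Run 3D classification without alignment, using a generous mask around the arm, four to six classes and a resolution limit of 6 to 8 Å. Refine occupied and empty classes conventionally. A real segment should strengthen without a deformation model, though bear in mind that classification can also select noise.
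3. Check whether the tail can reach. Allow about 3 Å per missing residue from the first modeled one, and look for a connection in a low-pass filtered map.
4. Run AlphaFold with the full-length adaptor and neighboring subunits, looking for a consistent placement with low predicted aligned error. Conserved hydrophobic residues at the contact would add weight.
5. Try crosslinking mass spectrometry. BS3 or DSSO gives interpretable links, whereas glutaraldehyde is difficult to analyze.
6. If it matters to your story, compare full-length and N-terminally truncated complexes prepared identically, at matched resolution and particle count. Loss of the density with the arm otherwise intact would be your best evidence. An uncrosslinked dataset tests whether the contact forms unaided, and a ubiquitination assay tests whether it matters.

Meanwhile, leave it unmodeled or build a backbone of UNK residues, and show the conventional map alongside the flexible one. With 40 residues to choose from, some stretch will match two bumps by chance.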